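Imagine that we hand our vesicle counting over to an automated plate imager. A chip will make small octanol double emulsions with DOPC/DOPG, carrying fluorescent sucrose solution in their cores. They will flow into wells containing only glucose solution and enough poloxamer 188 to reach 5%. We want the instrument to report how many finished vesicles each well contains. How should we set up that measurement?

The usual approach is to count detached oil drops or bright cores, and both can mislead. Oil detaches even from vesicles that burst, while unfinished, oil-capped vesicles can stay bright. Our mixture lacks glycerol, so at 5% poloxamer we could lose almost everything. Laboratories differ on this, for unexplained reasons, which makes our first plate a test.

Label the membranes, and have the software count oil-free filled vesicles, capped vesicles and loose oil separately. Record background fluorescence too, because a bright background with loose oil and few vesicles means rupture. Then compare 5% with 0.1% w/v, delivered identically.

If both rupture, investigate osmotic balance and handling. If only 5% does, move to the complete salt-free 0.1% recipe, with poloxamer present from droplet formation and no extra in the wells. For droplets near 16 µm, stalled separation responds to more lipid, more DOPG or slower confined flow, around 1 mm/s.

We keep 5% if it yields enough, and either way we report only filled, oil-free vesicles as finished.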